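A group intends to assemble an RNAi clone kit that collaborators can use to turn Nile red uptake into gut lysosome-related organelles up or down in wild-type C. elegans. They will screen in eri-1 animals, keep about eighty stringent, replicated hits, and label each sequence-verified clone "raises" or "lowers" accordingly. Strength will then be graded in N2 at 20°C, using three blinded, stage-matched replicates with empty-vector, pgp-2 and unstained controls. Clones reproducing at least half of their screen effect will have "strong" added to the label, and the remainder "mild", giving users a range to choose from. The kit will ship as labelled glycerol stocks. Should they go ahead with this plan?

The clones are chosen in eri-1 animals, which respond unusually strongly to RNAi, while the collaborators will use wild type. Grading in N2 is therefore the right step, and it is well controlled. Sequencing settles clone identity, stage matching limits developmental differences in staining, unstained animals reveal gut granule autofluorescence, and pgp-2 shows that feeding RNAi can move the signal. Nile red's weakness as a fat stain doesn't matter, because lysosome-related organelles are the intended target.

The difficulty comes when those measurements become labels. "Mild" covers everything below half of the screen effect. That includes a clone retaining forty percent, a clone doing nothing in N2, and even one pushing the signal the other way. All three would ship with "raises" or "lowers" inherited from eri-1, since no N2 result can remove a clone from the kit.

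Could the inactive group be small enough to ignore? The intestine responds well to feeding RNAi, so many hits may transfer. But a sensitized strain is used precisely to catch genes whose knockdown is insufficient in wild type, and some hits may act in less responsive tissues or depend on the eri-1 background itself. Stringent replication shows that they are real in that strain without showing that they work in N2. A substantial share of the mild clones could be inert, and a collaborator choosing one for a gentle perturbation might wrongly conclude that modest changes in uptake have no consequence.

The group should go ahead, but change the labelling rule first, using the N2 data it already plans to collect. A clone should earn "raises" or "lowers" only if it differs from empty vector in that direction consistently across the three replicates, by a preset margin beyond the variation among controls. Clones that pass can then be divided into strong and mild. Those that don't should be left out of the wild-type kit and listed as eri-1 hits unconfirmed in N2, even if that leaves well under eighty stocks.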